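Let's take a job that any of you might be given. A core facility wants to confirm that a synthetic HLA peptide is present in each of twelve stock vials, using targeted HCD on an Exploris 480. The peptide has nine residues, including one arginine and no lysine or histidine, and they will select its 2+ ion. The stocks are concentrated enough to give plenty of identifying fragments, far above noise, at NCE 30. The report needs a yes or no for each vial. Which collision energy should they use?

You'll remember that precursors with more charges than Arg, Lys and His residues tend to fragment best at lower energies, sometimes about half the default. That matters when you're short of signal, and then you sweep from 4 to 42 and take the measured optimum. This ion does have two charges and only one basic residue. But look at what the facility needs. It wants detection alone, and it already has ample signal. Brighter fragments would leave all twelve answers the same. So they should keep NCE 30 and run the vials.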